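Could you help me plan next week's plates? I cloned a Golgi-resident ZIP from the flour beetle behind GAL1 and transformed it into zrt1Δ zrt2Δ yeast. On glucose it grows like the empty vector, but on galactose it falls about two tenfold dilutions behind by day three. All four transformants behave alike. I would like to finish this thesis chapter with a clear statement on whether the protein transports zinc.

Most people would first add zinc, reasoning that the host is already starved and the ZIP is draining its Golgi. But zinc leaving the Golgi enters the cytosol, where an excess can apparently slow even this mutant. If supplementation makes your sick strain sicker, you could simply be combining two unrelated stresses. Record transport as unresolved and try for rescue by chelation.

1. Pour galactose plates with and without 20 µM TPEN, matching the solvent. TPEN enters cells, whereas EDTA mainly restricts external zinc.
2. Spot matched dilutions of the ZIP and vector strains on both. Lower the dose if the vector struggles.
3. Compare the gap between strains, then compare the ZIP strain with itself across plates. It must actually grow better on TPEN, because inhibiting the control also narrows the gap. This is your most informative result, since taking zinc from zinc-poor cells should not relieve a general expression burden.
4. If you have spare plates, include 3 mM ZnCl₂, as lower doses may miss sensitivity. Worsening supports a TPEN rescue and need not imply plasma membrane localization. Improvement would suggest Golgi depletion instead.
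5. Check both zinc pools in induced cultures against the vector. A ZRT1 promoter-luciferase signal should fall as cytosolic zinc rises. Alkaline phosphatase activity, an indirect measure of secretory zinc, should fall too. Measure it as p-nitrophenyl phosphate hydrolysis at 405 nm with equal lysate protein. Low activity does not show that depletion limits growth.

Describe TPEN rescue alone as "consistent with zinc transport into the cytosol." Zinc sensitivity and decreases in both assays strengthen that statement, while no response to either additive leaves the question open. The pattern rests on one transporter and indirect readouts, and TPEN binds other metals, so consider zinc add-back and a transport-dead mutant. None of these plates establishes where the protein sits in yeast.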